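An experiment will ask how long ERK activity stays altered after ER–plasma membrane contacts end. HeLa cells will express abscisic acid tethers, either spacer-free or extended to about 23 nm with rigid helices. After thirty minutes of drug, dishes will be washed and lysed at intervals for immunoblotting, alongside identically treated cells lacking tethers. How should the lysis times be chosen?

Any effect of the drug itself on ERK will be revealed by the cells lacking tethers.

The harder issue is that removing a stimulus stands in for the parting of two surfaces, although the connectors differ in length. Longer connectors probably engage in larger numbers, so the same command to release can take effect at different times.

Here the extended tether builds larger contacts sooner, loses them more slowly and levels off higher, contrary to effective-concentration reasoning. Lysates taken equally long after washing will therefore represent unequal amounts of remaining contact, and continued tethering could pass for signalling memory.

Choose the times by first imaging sister dishes, with expression, dose and washing matched. Segment the plasma membrane partner and fit each construct's contact area to an exponential with a free plateau. The spacer-free half-time is about an hour, so allow several hours, and measure how much longer the extended tether needs. Lyse before washout, at each construct's half-time, and at intervals after its plateau is reached. Wherever that plateau exceeds baseline, report the residual fraction beside the blot and describe those samples as still partly tethered.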